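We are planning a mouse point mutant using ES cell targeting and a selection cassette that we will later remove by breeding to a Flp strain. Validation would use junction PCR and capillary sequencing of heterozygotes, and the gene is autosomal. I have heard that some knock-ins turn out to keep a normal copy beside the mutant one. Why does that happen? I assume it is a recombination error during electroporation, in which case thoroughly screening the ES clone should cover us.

The normal sequence survives because the targeted chromosome carries a tandem duplication, which can span around 60 kb. Junction PCR sees only a small, correctly assembled part of it, and a heterozygote gives a mixed trace either way. The allele can produce both normal and mutant protein.

Your explanation is close to the likely one, unequal crossing over during targeting, but the duplication could also arise before or after that step. A clean ES clone therefore does not clear the mice.

Test the final line, after cassette removal. Set up quantitative PCR for the mutated exon, with primers and probe placed to detect normal and mutant equally, and a reference assay on another autosome. Run heterozygotes alongside wild-type littermates. The copy number is twice the carrier's target-to-reference ratio divided by the wild-type ratio.

If the answer is two, report a replacement and expand the colony. If it is three, repeat with newly extracted DNA, and on a second three go to another clone and test its mice the same way.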